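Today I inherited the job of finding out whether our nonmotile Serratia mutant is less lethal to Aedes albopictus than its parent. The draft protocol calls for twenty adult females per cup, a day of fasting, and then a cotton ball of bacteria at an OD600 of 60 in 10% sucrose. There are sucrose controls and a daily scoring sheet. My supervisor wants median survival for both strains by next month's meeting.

My first instinct was to leave that cotton ball as the only drink, to guarantee exposure. But that would be a mistake, because I'd also be counting deaths from having no clean water. Perhaps they shun the suspension, or need more fluid after gut damage. Neither explanation has been tested, and my controls can't help because their sucrose hydrates them.

Could I assume both strains suffer equally? No. Water might give the parent's hosts a few extra days and an attenuated mutant's hosts several times that. I would then miss much of the difference I'm supposed to find. The evidence is slim and comes from another Aedes species, so I need my own comparison.

I'll make six groups from one cohort: parent, mutant and control, each with and without sterile water. The water cotton goes across the cup from the sugar and gets replaced every morning. Spare cups will provide gut counts on day two and later, in case watered females simply carry fewer bacteria.

For the meeting, I'll show both sets of medians, each treatment's gain from water, and the strain-by-water interaction from a survival model that accounts for cup.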